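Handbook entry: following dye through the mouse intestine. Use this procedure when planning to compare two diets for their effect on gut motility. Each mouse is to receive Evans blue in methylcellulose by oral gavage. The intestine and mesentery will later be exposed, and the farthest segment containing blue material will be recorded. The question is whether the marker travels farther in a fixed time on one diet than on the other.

Evans blue is appropriate here. It gives a blurred answer when injected under the serosa to find the lymph node draining one segment, because it spreads along the wall, lymphatics and nodes. In this procedure it is given by gavage and moves with the gut contents. Nothing is deposited in the wall, and lymphatic drainage plays no part in the reading.

1. Prepare one batch of 5% Evans blue in 0.5% methylcellulose. A common batch gives every mouse a meal of the same viscosity.
2. Apply the same approved fasting period to both groups, with water available, because food already in the stomach affects emptying.
3. Gavage 100 µl per mouse and note the time. Stagger the animals so that each can be dissected on schedule.
4. Return each mouse to its cage for 20 minutes. A fixed interval makes the distances comparable.
5. Euthanize the mouse by the approved method and promptly remove the gut from stomach to caecum, which preserves both measuring landmarks.
6. Trim away the mesentery and lay the small intestine straight on a wet surface. Avoid stretching it, since that changes its length.
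7. Measure from the pylorus to the leading edge of the blue contents, and then from the pylorus to the caecum. These give the distance traveled and the total length.
8. Divide the first distance by the second and multiply by 100. Expressing transit as a percentage allows for differences in intestinal length.
9. Enter one value per mouse, since each animal supplies one transit measurement. Compare the groups, and report a higher percentage as faster upper gastrointestinal transit on that diet.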